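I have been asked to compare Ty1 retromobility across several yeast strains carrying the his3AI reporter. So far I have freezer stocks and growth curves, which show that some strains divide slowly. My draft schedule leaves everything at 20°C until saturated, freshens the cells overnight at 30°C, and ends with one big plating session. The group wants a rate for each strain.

My schedule assumes that His+ frequency only accumulates, but it can fall. Early stationary cultures can give apparent rates around sixfold lower, and each doubling at 30°C would shrink the fraction further. I'll drop both steps. I'll start independent cultures at 5,000 cells/mL at 20°C and take each near 10⁷, provided its curve is still exponential there. That matches them at about eleven doublings, with slow strains coming off later. Then I'll plate straight onto histidine-free and rich media and divide the dilution-corrected His+ count by the viable count.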